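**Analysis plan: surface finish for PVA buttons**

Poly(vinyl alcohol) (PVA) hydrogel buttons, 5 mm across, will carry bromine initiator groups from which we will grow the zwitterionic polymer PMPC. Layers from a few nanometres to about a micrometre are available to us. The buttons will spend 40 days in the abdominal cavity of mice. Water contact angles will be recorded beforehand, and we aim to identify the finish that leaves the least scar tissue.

Contact angle will not enter the ranking. On PVA in the mouse abdomen, micrometre-thick PMPC wets perfectly yet produces scar capsules several times thicker than bare gel does. A nanometre layer hardly alters wetting and prevents encapsulation at 40 days.

We will therefore keep the chains short with dissolved initiator, using 50 mM 2-hydroxyethyl 2-bromoisobutyrate against 500 mM monomer for nominally ten repeat units. Surface phosphorus will confirm grafting. The endpoints will be capsule frequency and thickness, compared with bare and initiator-only buttons.

A reviewer asks, "How much can we count on short chains, and what if ours scar anyway?"

The protection holds for this gel, site and duration, although ten units is a working length and may not be the best. If ours scar, we will recheck phosphorus and measure hydrated roughness beside bare gel with identical profilometer settings. Should the coating be much rougher, more dissolved initiator is the first thing to try, and that unproven adjustment will need its own implantation. We will adopt only a finish that beats bare buttons.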